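A faint signal can appear in hamster cells given particles targeted to human EGFR, a receptor they were never supplied with. It is easily dismissed as nonspecific uptake, but probably arises because the targeting antibody recognises the hamster's own receptor.

Likewise, a standard root bacterium can make a partly impaired legume look severely defective in nodulation, for unknown reasons. These cases share a pattern: material regarded as neutral helps to produce the result.

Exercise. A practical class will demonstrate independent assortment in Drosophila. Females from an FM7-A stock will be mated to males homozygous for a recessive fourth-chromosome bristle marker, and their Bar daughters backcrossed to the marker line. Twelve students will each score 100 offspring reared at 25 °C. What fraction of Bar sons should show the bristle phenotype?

Solution. Predicting one half takes a familiar stock to be ordinary apart from its label. Like the hamster cells or the bacterium, the balancer may have properties of its own that enter the readout. Students would then explain a missing class by poor scoring or a sickly bristle mutant.

The answer is essentially none, for a reason specific to FM7-A. It is an X;4 translocation. Bar and Tubby mark the large piece, while the rDNA and essential X tip are attached to an unmarked fourth. A Bar son survives only if he inherits that fourth, whose normal allele masks the bristle marker. Marked Bar daughters do appear, because their father's X supplies a tip.

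To demonstrate independent assortment, substitute an intact balancer such as FM7c. Run both generations before the class, and confirm that about half the Bar sons show the marker.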